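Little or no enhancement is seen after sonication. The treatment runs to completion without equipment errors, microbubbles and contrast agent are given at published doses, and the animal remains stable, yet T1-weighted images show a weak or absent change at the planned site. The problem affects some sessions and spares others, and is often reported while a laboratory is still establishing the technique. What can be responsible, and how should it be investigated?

Intermittent failure most often comes from air in the acoustic path or from microbubbles that never reach the circulation intact. Neither triggers an equipment error. The main causes, likeliest first, are these:

- Coupling is poor. Depilate completely, use freshly degassed water and centrifuged gel, and check for air beneath the transducer and membrane.
- Bubbles are lost during handling. Resuspend gently just before drawing up, avoid pressurizing the syringe, inject slowly and flush the dead space. Start sonicating with the bolus or within about 15 seconds.
- The intravenous line has failed. Use a catheter and confirm that it flushes freely before each injection.
- Pressure at the target is marginal, or the focus is misplaced. Check output and position with a hydrophone, keep the beam nearly perpendicular to the skull, and allow for thicker bone in larger animals.
- Anesthesia varies. Pure oxygen shortens bubble circulation compared with medical air, so standardize the carrier gas.
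- The sequence hides a faint opening. On MPRAGE, enhancing gray matter can blend into its surroundings.

Start with the images from failed sessions. If the pituitary and nasal mucosa did not enhance, suspect contrast delivery or the sequence. If they did, search the whole brain for a displaced spot. When the animal is still in the scanner, repeat the scan 10 to 15 minutes after contrast, since weak openings fill slowly. If you use MPRAGE, add T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE on Siemens), which flattens the background and darkens flowing blood so that leakage can stand out. The benefit may not hold on every setup, so compare both in a few sessions, alternating their order.

The quickest way to separate the remaining causes is passive cavitation detection before and after bubble injection. No rise in harmonic emissions points to coupling, bubbles or inadequate pressure, while a normal rise favors targeting or imaging. Without a detector, diagnostic ultrasound of the heart can confirm that bubbles arrived.

For the next session, use a fresh vial, a verified catheter and an easy target away from skull sutures. If that fails, test separate targets in steps of about 0.05 MPa, spanning an estimated in situ mechanical index of roughly 0.3 to 0.6, and check for bleeding with T2*-weighted imaging. Raise pressure last, because settings that overcome bad coupling can cause injury when coupling is good.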